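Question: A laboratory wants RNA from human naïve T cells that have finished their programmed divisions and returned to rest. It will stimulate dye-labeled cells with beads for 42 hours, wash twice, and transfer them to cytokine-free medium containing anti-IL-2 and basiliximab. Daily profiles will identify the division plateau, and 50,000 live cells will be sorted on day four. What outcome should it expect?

Model answer: The harvest follows a long absence of a factor with two roles, promoting proliferation and preventing death. An intervention aimed at the first role generally removes the second too, so waiting for cells to finish also means losing them.

Under IL-2 blockade alone, the laboratory should expect a poor day-four yield and an uncertain plateau. It may miss its sorting target, and will struggle to show that the sorted cells had completed their burst. It could also mistake transcriptional signs of deprivation for features of rest.

A better culture contains 31.6 U/mL IL-2 together with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. Dose arithmetic would predict further proliferation, because the antibodies can neutralize only about a third of that IL-2. In practice, briefly activated naïve cells survive better and divide to essentially the same extent. Effects on the wider transcriptome are unknown, so the RNA data must be described as coming from this condition. The laboratory should pilot it beside antibodies alone, verify matching mean division numbers wherever counts permit, and use the measured late yield to decide how many supplemented wells to seed.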